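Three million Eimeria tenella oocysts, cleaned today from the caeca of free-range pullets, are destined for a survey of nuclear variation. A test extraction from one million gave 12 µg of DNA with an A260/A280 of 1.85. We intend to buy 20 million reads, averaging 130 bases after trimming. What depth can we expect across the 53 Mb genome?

Dividing total bases by genome size suggests 49×, but the sequencer samples every kind of DNA present. The true depth is 49× multiplied by the parasite's nuclear share.

A million unsporulated oocysts contain about 0.12 µg. That share is therefore at most 0.12 ÷ 12, or 1%, giving about 0.5×. The remainder presumably comes from birds and bacteria.

Sporulation quadruples the numerator, as two genomes become eight, but that alone gives only about 2×. Organelles end up at around a twentieth of parasite DNA, so they barely enter the calculation. Any larger gain must come mainly from shrinking the denominator, which probably happens as exposed DNA degrades over the following weeks.

Therefore, hold the remaining oocysts unfrozen in 2% potassium dichromate, shaking at about 21°C, for around five weeks before washing, bead-beating and extracting. Depth can improve by a factor of several tens. Neither the mechanism nor the ideal wait is established, so follow nuclear copies per nanogram by weekly qPCR until they plateau, then measure the actual share with a shallow run.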